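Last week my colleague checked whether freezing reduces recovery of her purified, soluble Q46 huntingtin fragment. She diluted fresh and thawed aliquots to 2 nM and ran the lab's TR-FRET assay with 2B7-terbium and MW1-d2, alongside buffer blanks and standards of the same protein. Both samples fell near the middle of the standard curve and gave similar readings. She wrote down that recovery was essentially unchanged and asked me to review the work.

Her approach is sound. A concentration of 2 nM would be a concern if she were detecting aggregates with MW8 as both donor and acceptor. That assay needs roughly 40 nM monomer equivalents, and below that, two samples can agree simply because both read as blank. She is measuring soluble protein with a pair that recognizes two sites on one molecule. The aggregate limit does not apply, and her own standards place the samples within range.

The analysis should go ahead in the ordinary way.

First, divide the 665 nm emission by the 615 nm emission for each well, and subtract the average ratio of the buffer blanks.

Second, fit the standards over the range where signal rises with concentration. They should have the same buffer, well volume, antibody amounts and incubation time as the samples. Using the same construct matters because MW1 binding depends on polyglutamine length.

Third, note the concentration that corresponds to the blank mean plus three standard deviations. Samples in the middle of a well-behaved curve will clear it easily.

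Fourth, confirm that a further twofold dilution returns about half the concentration. This is the usual check on proportionality, and a rise in signal would suggest antigen excess.

Fifth, interpolate each sample, multiply by its dilution factor, and calculate recovery as 100 times the thawed concentration divided by the fresh concentration. Give the variation between separate aliquots, so readers can see how small a loss could have been noticed.

With those details recorded, she can report that freezing caused no measurable loss of immunoreactive soluble protein under her conditions. She should keep her working concentration. Raising it to several hundred nanomolar would probably take her beyond her standards and could produce a hook.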